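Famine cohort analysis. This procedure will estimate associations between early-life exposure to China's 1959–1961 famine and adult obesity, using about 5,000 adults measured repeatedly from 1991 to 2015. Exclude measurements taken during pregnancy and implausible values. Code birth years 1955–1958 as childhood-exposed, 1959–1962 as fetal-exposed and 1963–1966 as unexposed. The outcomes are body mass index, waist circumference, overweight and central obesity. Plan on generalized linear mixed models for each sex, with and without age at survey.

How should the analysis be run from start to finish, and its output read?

Birth year stands in for famine exposure, and a mixed model compares the resulting cohorts while allowing for correlation among each person's measurements.

The boundaries are approximate. If the famine ended in late 1961, those born in roughly the last quarter of 1962 were conceived afterwards. They would make up roughly a tenth of the fetal group, allowing for the rebound in births, and would shrink its contrast with the unexposed group by a similar fraction. That is too little to reverse an association or hide a substantial one, so retain the coding.

1. Apply the exclusions using limits fixed in advance, and tabulate participants, visits and ages by cohort and sex.

2. Define the binary outcomes. Common Chinese thresholds are a body mass index of at least 24 kg/m² for overweight, and a waist of at least 90 cm in men or 85 cm in women for central obesity.

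3. For each sex, fit linear mixed models for the continuous outcomes and logistic mixed models for the binary ones. Include a random intercept for each person, with the 1963–1966 cohort as the reference.

4. Fit each model without age and then with age, allowing for curvature. Check convergence and residuals.

5. Report mean differences and odds ratios with 95% confidence intervals, showing both versions side by side. Test a cohort-by-sex interaction before claiming that the sexes differ.

A positive difference, or an odds ratio above one, indicates greater adiposity than in the reference cohort. Without age, this includes the effect of being roughly four or eight years older. With age, it compares people at the same age, which the exposed cohorts reached in earlier calendar years, when obesity was less common. The estimates may therefore shift considerably between the two models. Report them as associations with birth cohort, stating which comparison each represents.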